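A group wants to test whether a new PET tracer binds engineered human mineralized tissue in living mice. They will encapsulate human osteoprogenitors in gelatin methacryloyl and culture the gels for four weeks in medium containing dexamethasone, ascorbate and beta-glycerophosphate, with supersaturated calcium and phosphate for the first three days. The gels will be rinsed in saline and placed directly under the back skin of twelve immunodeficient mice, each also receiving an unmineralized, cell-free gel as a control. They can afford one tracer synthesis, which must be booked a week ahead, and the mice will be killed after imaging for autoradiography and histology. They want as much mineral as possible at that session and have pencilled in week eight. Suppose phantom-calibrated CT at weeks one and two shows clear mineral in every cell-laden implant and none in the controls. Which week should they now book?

The CT signal is very likely real mineral. The scans are calibrated, rinsing removes dissolved calcium and phosphate, and the blank controls argue against the gel itself being dense or calcifying quickly under the skin. But I cannot read it as evidence of continuing bone formation. Supersaturated medium and beta-glycerophosphate can both deposit calcium phosphate in culture, so the implants may simply have carried their mineral in with them. Two positive scans establish its presence without establishing growth.

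What would make more of it by week eight? Tissue fluid can feed existing crystals, and surviving osteoprogenitors might add matrix. However, the cells have lost their induction medium, must survive at first without vessels, and sit at a site with little mechanical load or bone-forming stimulus.

Meanwhile, the gel holding the mineral is modified collagen, and it retains both cell attachment sites and sequences cleaved by matrix metalloproteinases. Crosslinking slows its breakdown, but the encapsulated cells and arriving host cells can still digest it. Immunodeficient mice generally retain macrophages and can form giant cells and osteoclasts, and these implants have no barrier to keep them out. As the gelatin opens up, those cells can reach the mineral, and small, poorly crystalline deposits dissolve readily in the acid they produce.

Six more weeks could therefore leave less target than there is now. A weak PET signal would then be ambiguous between a poor tracer and a depleted implant. Histology might explain the failure, but the synthesis and all twelve mice would be gone. Imaging early has a cost too, since immature vessels may limit tracer delivery, although three weeks allows some vascular growth around the gels.

I cannot be sure that the mineral will decline, but I think loss is a serious enough prospect to outweigh an undemonstrated gain, whereas most of today's mineral should last another week. I would book week three, the earliest slot available, and repeat the CT at that session so that uptake can be compared with the mineral actually present.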